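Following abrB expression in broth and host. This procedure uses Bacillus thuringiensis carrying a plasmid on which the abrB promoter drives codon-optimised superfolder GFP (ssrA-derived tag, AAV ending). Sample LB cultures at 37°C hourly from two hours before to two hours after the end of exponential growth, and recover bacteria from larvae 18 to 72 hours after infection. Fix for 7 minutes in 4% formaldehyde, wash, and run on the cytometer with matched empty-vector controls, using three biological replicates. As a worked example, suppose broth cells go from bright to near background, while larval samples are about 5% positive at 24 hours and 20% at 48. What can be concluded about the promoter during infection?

Your interpretation depends on whether fluorescence tracks recent synthesis in larvae as it does in broth. The main concern is leftover GFP, since bacteria in a cadaver divide slowly and may degrade the tagged protein more slowly than at 37°C in LB. However, your broth cells fall to near background within a few hours, as growth is slowing, which shows that the tag works. Even severalfold slower clearance would be short compared with the day between your larval samples. More directly, 95% of cells are already negative at 24 hours, and leftover protein cannot make dark cells bright. Slower turnover could amplify ongoing synthesis, so I would avoid comparing promoter strength between broth and host by brightness.

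The other consideration is that percentages depend on which cells you recover. For the original positives to reach 20% purely through loss of negatives, about four fifths of the negatives would have to disappear while the positives survived and stayed bright for a day. Sporulation and lysis may contribute, but that is a demanding explanation for the whole rise. Host-related autofluorescence is covered by your matched empty-vector samples.

You can reasonably conclude that the abrB promoter is off or below detection in most recovered bacteria at 24 hours, and is active, or recently active, in a minority that rises about fourfold to 20% by 48 hours. That supports renewed, heterogeneous expression late in infection. These snapshots do not distinguish cells switching back on from outgrowth of an active subpopulation, and promoter activity alone does not prove that the cells are dividing.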